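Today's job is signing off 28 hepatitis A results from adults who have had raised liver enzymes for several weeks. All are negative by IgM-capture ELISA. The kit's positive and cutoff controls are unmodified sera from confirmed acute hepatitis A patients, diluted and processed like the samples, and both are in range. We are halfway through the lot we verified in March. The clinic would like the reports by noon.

A positive well in a capture assay needs specific IgM, antigen and detection antibody all working together. Negatives become doubtful when the controls are surrogates, such as biotinylated IgM, which develop color even after the antigen or detection antibody has failed.

These controls, though, are real hepatitis A IgM sera. Their only route to a signal is the one my patients' samples would take, and both read as expected, so the whole chain worked on this plate. I have no reason to hold it. I am signing off all 28 as negative.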